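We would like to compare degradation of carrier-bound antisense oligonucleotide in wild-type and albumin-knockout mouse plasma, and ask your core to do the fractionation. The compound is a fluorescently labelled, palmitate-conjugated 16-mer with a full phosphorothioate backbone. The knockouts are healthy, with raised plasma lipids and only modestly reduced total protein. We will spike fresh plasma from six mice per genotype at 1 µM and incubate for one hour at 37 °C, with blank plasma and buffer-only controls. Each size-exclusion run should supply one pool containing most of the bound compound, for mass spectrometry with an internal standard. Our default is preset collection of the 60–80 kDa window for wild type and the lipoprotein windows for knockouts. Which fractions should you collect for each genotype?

The right fractions depend on what carries the compound in each plasma. In wild type, albumin is a reasonable expectation because it binds palmitate and is present at several hundred times your 1 µM dose. The oligonucleotide adds only about 6–7 kDa, so that complex should elute near albumin, although some compound may ride on HDL or other proteins.

For the knockouts, your default assumes that the compound moves to lipoproteins once albumin is gone. Raised lipids make that plausible, but the phosphorothioate backbone also binds many plasma proteins independently of the palmitate. Albumin normally makes up about half of plasma protein, so an only modest fall in the total implies that other proteins have increased. Even a minor one could bind much of a 1 µM dose. The compound could therefore remain near 60–80 kDa on different carriers, move to larger proteins, or split between these and lipoproteins.

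Would your controls catch that? Blank plasma shows background, and the buffer control shows where unbound compound elutes, but neither locates the carriers. The internal standard corrects for losses after it is added, so it cannot account for fractions never collected. A lipoprotein pool could thus contain an unrepresentative minority, and a difference in carrier could look like a difference in degradation.

Your fluorescent label offers a direct way to settle this. We should first run spiked, incubated plasma from each genotype, collect across the entire elution, and read the fluorescence against your controls, checking recovery against the amount injected. Fluorescence will locate the label, while mass spectrometry will establish whether the compound is intact.

We would then pool the fractions holding most of the bound signal in each genotype, combining separate peaks if needed. We should not preset the lipoprotein windows for knockouts, and should use 60–80 kDa for wild type only if its trace agrees.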